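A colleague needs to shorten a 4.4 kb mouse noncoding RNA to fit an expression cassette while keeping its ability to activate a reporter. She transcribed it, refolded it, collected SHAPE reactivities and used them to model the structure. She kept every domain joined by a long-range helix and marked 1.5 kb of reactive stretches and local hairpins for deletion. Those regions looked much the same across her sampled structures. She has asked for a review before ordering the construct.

SHAPE mainly reports the dominant conformation of the refolded sample. A functional pairing that forms briefly or needs a protein can therefore look reactive or locally paired, and her deletions could remove one of its strands. Sampling offers little reassurance, because every sampled structure carries the same restraints.

Before ordering, she should also fold the full sequence without SHAPE. Both runs need suboptimal sampling and no limit on pairing distance. She should label the long-range helices as shared, SHAPE-only or thermodynamics-only, rank them by pairing probability within each class, and compare the leaders of all three with her deletions. Reactive strands and local partners are no reason to drop a candidate.

Where a deletion overlaps one, she can keep both strands or test the pairing with two disruptive mutants and their compensatory double. With activities as fractions of wild type, a double clearly above both singles and their product supports pairing.

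Evidence for this approach is thin, and both folds can miss contacts, so she should still assay the shortened RNA against the original.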